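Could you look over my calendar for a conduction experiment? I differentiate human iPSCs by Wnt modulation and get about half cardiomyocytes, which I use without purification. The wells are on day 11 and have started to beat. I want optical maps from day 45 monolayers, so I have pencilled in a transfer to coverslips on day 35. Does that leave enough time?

Bring the transfer forward to day 15, or anywhere within days 12-18 once beating is coordinated. Then leave the cells on those coverslips until day 45, well beyond the minimum 10 days of recovery.

Age at dissociation matters separately from age at recording. After about day 20, unpurified cardiomyocytes can reassemble as poorly connected clusters, giving slow, broken waves even after the rest you planned.

That boundary is approximate and rests on limited evidence. For an untested line, replate on days 14, 18 and 24, and map them all on day 45.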